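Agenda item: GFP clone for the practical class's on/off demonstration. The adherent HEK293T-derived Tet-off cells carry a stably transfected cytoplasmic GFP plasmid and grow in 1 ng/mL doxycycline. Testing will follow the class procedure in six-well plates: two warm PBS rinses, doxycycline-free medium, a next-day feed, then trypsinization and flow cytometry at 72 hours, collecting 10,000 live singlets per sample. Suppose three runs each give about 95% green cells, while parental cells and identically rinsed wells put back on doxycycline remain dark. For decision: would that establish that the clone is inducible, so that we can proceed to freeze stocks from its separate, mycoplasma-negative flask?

About 95% green cells in three runs, with dark doxycycline-treated wells, would be a large and reproducible difference. Is there a plausible way to get it from a clone that is not inducible?

Tet-off induction relies on removing enough drug for the transactivator to bind its operator again. Simple rinsing works readily with tetracycline, whereas doxycycline is more potent and can linger in cells and on culture surfaces. Here, however, the dose is only 1 ng/mL, and two rinses followed by a next-day feed help remove what leaches back. More decisively, carryover would keep cells dark. The proposed result would itself show that washout was adequate.

Could the green signal be autofluorescence or a response to handling? Dark parental cells establish the background, and live singlet gating limits interference from dead cells and aggregates. Identically rinsed wells returned to doxycycline rule out both handling and constitutive GFP expression as explanations. Trypsin acts on surface proteins, so it will not remove cytoplasmic GFP, and 10,000 events are ample for a difference this large.

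What about the HEK293T background? Large T antigen can replicate plasmids carrying an SV40 origin, and high copy number can make regulation leaky. Leakiness sufficient to spoil the demonstration would nevertheless appear in the doxycycline wells. Likewise, substantial silencing or plasmid loss would show up as a large dark fraction after withdrawal. Drift over prolonged culture remains possible, which favors banking the cells promptly.

Does the test represent what will be frozen and used? The separate flask holds the same clone and is mycoplasma-negative, and the test follows the students' own procedure. The class needs an on well and an off well at 72 hours, so the time taken for existing GFP to fade after adding doxycycline back has no bearing on the decision.

Those results would establish that the clone is inducible for the demonstration. Proceed to freeze the stocks as planned.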